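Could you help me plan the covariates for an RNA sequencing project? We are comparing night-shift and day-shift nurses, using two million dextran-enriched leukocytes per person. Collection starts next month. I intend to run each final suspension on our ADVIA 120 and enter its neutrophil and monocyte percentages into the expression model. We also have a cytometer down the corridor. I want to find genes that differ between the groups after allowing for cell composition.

Take your covariates from flow cytometry with lineage markers on each final suspension. Neutrophils discharge myeloperoxidase during even careful dextran enrichment, and the ADVIA assigns some of them to its monocyte gate. Your proposed covariates would partly measure handling, leaving real composition differences to masquerade as gene regulation.

First, record a differential on each nurse's fresh blood. Then process both groups with identical timing and few spins. Measure the suspension's concentration in the baso channel, whose nuclear measurement remains sound, and divide two million by that concentration to get the aliquot volume. Stain a second aliquot for flow cytometry before lysing anything. Finally, fit expression against shift group, batch and the flow-derived neutrophil and monocyte fractions.

You could economise with the whole-blood fractions, but only if they agree adequately with flow results in your first participants, because cell types may be recovered unequally.

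The size of the analyser's error is not established, so compare it with your own flow results. Whether this enzyme release also alters gene expression remains untested.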